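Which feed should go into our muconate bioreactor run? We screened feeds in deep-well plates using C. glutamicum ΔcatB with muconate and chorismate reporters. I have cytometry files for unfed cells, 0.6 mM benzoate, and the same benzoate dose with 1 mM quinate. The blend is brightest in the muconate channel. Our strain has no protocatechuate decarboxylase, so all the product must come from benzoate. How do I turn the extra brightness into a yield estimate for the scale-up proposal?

Best answer: You need a chemical measurement before quoting any yield. Quinate can raise the benzoate-driven signal without ever becoming muconate. That might reflect a metabolic benefit or regulatory crosstalk, and fluorescence cannot tell you whether there is more product.

First, rerun the screen with the missing quinate-only condition alongside your other three, using biological replicates and an unsaturated benzoate dose. Use the mean muconate fluorescence to find E = (F_blend − F_quinate)/(F_benzoate − F_unfed). Independent feeds give 1. Expect a larger value here, even if quinate alone sits at baseline. Cutting the supplement is no guarantee, since 0.1 mM can be enough.

Next, give the same four feeds to a qsuB deletion strain. QsuB sends quinate carbon into the protocatechuate branch of the β-ketoadipate pathway, and without it the blend should look like plain benzoate. Recalibrate both reporters if you continue screening in that mutant.

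Finally, quantify muconate by HPLC or LC-MS and choose the feed on those numbers. Use your production strain and reactor medium, because the evidence for this interaction comes only from fluorescence in rich medium.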